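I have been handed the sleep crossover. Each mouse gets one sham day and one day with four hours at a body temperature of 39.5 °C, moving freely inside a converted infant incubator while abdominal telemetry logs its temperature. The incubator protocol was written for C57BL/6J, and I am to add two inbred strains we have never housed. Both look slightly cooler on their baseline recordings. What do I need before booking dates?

First I must pilot each newcomer from well below our usual setting, around five degrees lower. Strains can need air temperatures that far apart, so trimming one degree could still overheat them. Those cool baselines offer no reassurance, since C58/J rests cooler than C57BL/6J yet overshoots at its setting.

I'll check two or three mice every five minutes, adding 0.5–1 °C only once they level off below target. Near 40 °C I'll turn it down, and at 40.5 °C or any distress I'll remove and cool them. Booking waits until every trace holds 39–40 °C.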